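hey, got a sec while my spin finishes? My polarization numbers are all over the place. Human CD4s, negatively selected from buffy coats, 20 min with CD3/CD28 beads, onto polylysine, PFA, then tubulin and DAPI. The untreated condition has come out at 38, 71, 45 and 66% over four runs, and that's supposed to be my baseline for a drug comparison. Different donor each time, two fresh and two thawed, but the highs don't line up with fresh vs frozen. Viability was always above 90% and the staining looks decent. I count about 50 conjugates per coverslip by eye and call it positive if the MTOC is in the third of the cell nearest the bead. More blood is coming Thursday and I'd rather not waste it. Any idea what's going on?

My bet is scoring noise plus uneven contact timing, with donor differences on top. With 50 conjugates, a true 55% can read anywhere from about 41 to 69%, which covers much of your spread.

1. Tighten the scoring. Count 150 to 200 single-bead conjugates blind, add pericentrin, and measure MTOC-to-bead distance over cell diameter in z-stacks. With external beads, chance alone puts roughly a quarter to a third in your positive zone, so 38% is barely a response.

2. Synchronize contact. Vortex the bead stock, mix 1:1 with cells, spin for a minute at 200 g and start the clock at 37°C. Keep settling time on polylysine identical, and pipette gently.

3. Control for donors. Rest fresh and thawed cells alike, ideally overnight, and pair drug with vehicle within each donor. A shifting baseline then matters much less.

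4. Check bead uptake. Primary T cells can partly or fully engulf beads within minutes, which may inflate your score by bringing the bead near the MTOC. Add phalloidin to outline cells in your stacks, record the fraction of beads enclosed or deeply wrapped, and score only external ones.

Before Thursday, have someone code the 38% and 71% slides and recount 150 conjugates on each. If they converge, it was the counting. If they stay apart, it's the prep or donor.

On Thursday, run three separate vehicle tubes alongside the drug, plus nonactivating beads (anti-MHC I works) for your floor. If the replicates disagree or uptake is common, switch to anti-CD3-coated glass and measure centrosome height. Freeze spare CD4s too, so you have a reference donor for every later run.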